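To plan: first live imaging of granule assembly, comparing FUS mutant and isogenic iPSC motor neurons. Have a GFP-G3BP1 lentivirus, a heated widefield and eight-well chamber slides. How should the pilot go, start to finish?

I'll use the pilot to find conditions where neither the reporter nor the light causes granules. I'll plate both lines on each polyornithine and laminin coated slide, which needs an imaging-grade bottom, at about 50,000 cells per well. A week before imaging, I'll transduce at MOIs of roughly 0.5, 1 and 3, keeping the lowest usable dose because excess G3BP1 nucleates granules.

On the day, I'll equilibrate for 30 minutes at 37°C in phenol red free medium with CO2 or HEPES. Using a 40x or 60x objective and autofocus, I'll pick four fields per well of dim, granule-free neurons with matched brightness.

After ten minutes of baseline, I'll gently add warm 2x arsenite, since medium changes can lift neurons. Each line gets vehicle, 100, 250 and 500 µM. Imaging every two minutes for 90 minutes, with low light and 50 to 200 ms exposures, should capture assembly. If vehicle cells form granules, I'll reduce light or expression.

Afterward I'll fix and stain for FUS, TIA1 and ISL1, alongside a stressed, untransduced slide to check for reporter artifacts. I'll score onset time, granule number and area per soma blind, then take a submaximal dose into three independent differentiations. If the reporter misbehaves, a fixed time course is my fallback.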